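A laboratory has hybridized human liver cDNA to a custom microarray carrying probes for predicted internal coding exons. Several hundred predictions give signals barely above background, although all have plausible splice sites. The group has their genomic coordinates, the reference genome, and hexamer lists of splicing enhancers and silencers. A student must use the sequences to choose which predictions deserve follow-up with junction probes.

**1. What should the student calculate?**

She should compare every prediction with its adjacent introns. She removes its outermost three nucleotides at each end and collects 100 intronic nucleotides on each side, leaving gaps of 20 upstream and 6 downstream to avoid splice signals. Scanning each sense-strand piece separately, she marks positions lying within any motif. With De as the marked fraction inside and Di as that of the combined flanks, each list gives a score of (De − Di) / max(De, Di). Two zero densities score zero.

**2. Suppose silencers cover 10% of prediction A and 10% of its flanks, but 15% of B and 30% of its flanks. Which is more promising?**

B is more promising, scoring −0.5 against A's zero. Internal density would favor A, yet A merely matches its background, as pseudo-exons generally do. Real exons tend to have fewer silencers and more enhancers than their surroundings.

**3. Does A's score exclude splicing?**

No, it only lowers A's priority. The separation is moderate, and young or rarely included exons often show weaker contrast.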